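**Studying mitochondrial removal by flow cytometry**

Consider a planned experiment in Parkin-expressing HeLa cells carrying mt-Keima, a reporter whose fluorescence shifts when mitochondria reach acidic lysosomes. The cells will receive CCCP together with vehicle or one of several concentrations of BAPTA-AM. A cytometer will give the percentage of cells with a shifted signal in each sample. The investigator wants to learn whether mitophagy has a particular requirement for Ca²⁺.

Measure general autophagic flux before choosing a concentration. Reporter delivery needs autophagy, so a general defect can lower the signal just as a specific one does. In Parkin-overexpressing RPE1 cells given CCCP, 10 µM BAPTA-AM markedly reduces flux, whereas 5 µM inhibits clearance without a detectable flux change. Those doses are characterized only in that system, and HeLa cells must be checked for the same problem.

Treat replicate wells with vehicle or each candidate dose, with and without CCCP, each with and without 200 nM bafilomycin A1. Blot for lipidated LC3. The test is valid only if bafilomycin clearly increases it in vehicle. Keep a dose whose increase matches vehicle, and lower and retest any that shrinks it. Run cytometry on matched wells without bafilomycin.

This check catches marked flux losses but can overlook small ones, and it cannot distinguish chelation from off-target action.

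If delivery falls only where flux falls, make no mitophagy-specific claim. If it falls at a dose that spares flux, use that dose and test Ca²⁺ independently, for example by uniporter knockdown with its own flux control.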